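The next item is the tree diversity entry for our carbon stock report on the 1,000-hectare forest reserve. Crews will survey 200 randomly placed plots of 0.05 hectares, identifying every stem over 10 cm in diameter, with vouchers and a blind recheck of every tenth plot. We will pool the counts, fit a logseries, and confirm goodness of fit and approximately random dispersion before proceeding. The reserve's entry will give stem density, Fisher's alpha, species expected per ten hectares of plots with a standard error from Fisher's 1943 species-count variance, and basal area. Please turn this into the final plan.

Our 200 plots total ten hectares, so the species figure refers to the area we actually sample and needs no extrapolation. It describes scattered plots, as the entry's wording says, and a contiguous ten-hectare block might hold fewer species. We cover only 1% of the reserve, which makes a finite-population correction negligible.

The standard error deserves the closest look. Fisher's species-count variance approaches alpha times the natural logarithm of two in large samples, so an alpha of 50 would give a standard error of about six species. That might seem too small beside a variance roughly equal to the species count itself. However, the larger variance includes drawing a new community with new species abundances. We are describing this one reserve, where common species would appear in every repeat survey and only the rarer ones would come and go. Fisher's expression describes that resampling, so we can be fairly confident that it matches our question.

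Clumping could still make the error too small, because stems in a plot would no longer be independent, and a poor logseries fit would undermine both alpha and the variance. Those are real possibilities in a forest, but we already require both checks to pass before proceeding. Misidentification could inflate or hide rare species, which the vouchers and blind rechecks address. Random placement protects density and basal area from a bias toward accessible or impressive stands.

We will therefore keep the plan as written. Crews will survey the 200 random plots of 0.05 hectares, measuring and identifying every stem over 10 cm, collecting vouchers and blindly rechecking every tenth plot. We will pool the counts, fit the logseries, and confirm fit and approximately random dispersion. The entry will then report stem density, Fisher's alpha, expected species per ten hectares of plots with Fisher's standard error, and basal area.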